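It survives heating, so it must be ready to bind: that is the hasty verdict on a small helical protein carrying a grafted binding motif. Yet such a protein can bind poorly until a distant crosslink is added, possibly because its helices were folded but misaligned. Meeting one condition for function leaves the others open. Take that thought into metabolism.

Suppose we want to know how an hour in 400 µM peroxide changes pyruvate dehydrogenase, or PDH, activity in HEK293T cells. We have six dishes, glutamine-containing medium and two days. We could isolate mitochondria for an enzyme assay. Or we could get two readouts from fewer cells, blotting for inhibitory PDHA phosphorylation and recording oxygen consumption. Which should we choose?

Notice that the second route infers performance from accompanying signs, which can stay favourable when something else fails. Losing phosphate resembles surviving heat: one condition is met. The unseen condition, our counterpart to helix alignment, is the state of the DLAT subunit. Meanwhile, glutamine use can push oxygen consumption up. We could announce activation on two misleading readouts.

The chemistry here is its own: peroxide can reversibly oxidise three DLAT cysteines, so activity most likely drops despite dephosphorylation. Findings vary between laboratories, so check by taking the first route. Treat three dishes and keep three as controls, matching density and timing. Isolate mitochondria with phosphatase inhibitors, keep out reductants that could undo the oxidation, and compare activity per unit protein.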